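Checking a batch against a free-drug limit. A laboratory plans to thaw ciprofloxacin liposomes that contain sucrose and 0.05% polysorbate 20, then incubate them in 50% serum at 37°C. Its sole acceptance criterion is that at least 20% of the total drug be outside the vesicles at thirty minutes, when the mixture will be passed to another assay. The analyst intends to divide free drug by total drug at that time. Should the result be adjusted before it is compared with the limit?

No adjustment is needed. An initial burst causes trouble when cumulative release is used to judge how fast drug leaves the vesicles. Freezing with polysorbate 20 frees some drug before incubation starts, which can make a slowly releasing preparation look fast. A rate comparison therefore has to separate the two contributions.

This criterion asks only how much drug is free at thirty minutes. Drug freed by freeze-thaw and drug released gradually in serum both reach the next assay, so both count. Subtracting the starting value would understate the available amount and could fail a good batch.

Thaw the vial at room temperature, vortex, and begin the incubation promptly, because drug crystals can form outside the vesicles within a day. At exactly thirty minutes, separate free drug from the liposomes by the usual procedure. Measure total drug in a matching portion of the same mixture, and calculate 100 × free drug/total drug.

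Report that uncorrected percentage as free drug at thirty minutes, and pass the batch if it is at least 20%.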